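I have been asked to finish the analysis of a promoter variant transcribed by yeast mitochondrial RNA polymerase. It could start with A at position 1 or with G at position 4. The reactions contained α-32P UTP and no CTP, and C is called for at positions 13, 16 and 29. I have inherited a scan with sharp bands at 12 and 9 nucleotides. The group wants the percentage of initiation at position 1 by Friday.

My first thought is to call the 12-mer upstream, since 13 − 1 = 12. But 16 − 4 is also 12. A trace of CTP or one misincorporation would let a chain from position 4 pass the first stop and land in that band, looking just as sharp. The scan only gives me a ceiling.

I need to know how those molecules begin. I will repeat the reaction with γ-32P GTP as the sole label, so that only chains starting with G are visible. I will skip phosphatase and include inactive polymerase to check for kinase labeling. Any polymerase-dependent 12-mer in that lane is read-through. A parallel γ-32P ATP lane could confirm upstream initiation, but could not show that the band is pure.

The GTP lane gives me r, the 12-mer signal divided by the 9-mer signal. From a matched body-labeled lane, I get S, the 9-mer signal per labeled phosphate. Then D = S(1 + r) and U = (12-mer signal − rSn)/m, where n and m count labeled phosphates in the read-through and upstream 12-mers. I will report U/(U + D), provided turnover is similar and little RNA passes position 16.

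If the label arrives late, Friday's answer is a range from zero to the apparent share.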